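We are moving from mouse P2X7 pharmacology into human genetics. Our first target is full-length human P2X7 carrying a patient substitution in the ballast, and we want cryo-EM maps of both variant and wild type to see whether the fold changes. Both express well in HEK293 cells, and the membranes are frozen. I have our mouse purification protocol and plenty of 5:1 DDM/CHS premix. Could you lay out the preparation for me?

Most people would first reuse the mouse extraction, with 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS). Human P2X7 needs more sterol, so use about 17 mM CHS. When it gets too little, the extracellular and transmembrane domains still reconstruct, but the cytoplasmic cap, C-cys anchor and ballast fade or disappear. You could mistake that loss for an effect of your substitution.

Treat both proteins identically:

1. Homogenize the membranes in 50 mM Tris at pH 8.0, 150 mM NaCl and 15% glycerol.
2. Set the premix aside, because you need about 2:1 by weight. For each 50 mL extraction, make a stock containing 1.02 g DDM and 517 mg CHS Tris salt, and sonicate until dissolved.
3. Add it to reach final concentrations of 40 mM DDM and 17 mM CHS. Mix for 90 minutes, then spin for an hour at 186,000 × g, both at 4 °C.
4. Affinity purify in Tris-buffered saline containing 5% glycerol, 1 mM DDM and 0.2 mM CHS.
5. Finish with size exclusion in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM.

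Image the wild type first and run 3D classification on a small dataset. Look for classes that agree in the extracellular and membrane regions but differ in whether they have cytoplasmic density. If many particles lack it although a gel shows intact protein, return to the extraction CHS before concluding that the region is flexible. Use the fraction of particles in the complete class to compare batches, and interpret the variant only once the wild type gives a complete map.

The 17 mM figure rests on qualitative observations, and neither the minimum nor the optimum is known, so this control is worth the microscope time.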